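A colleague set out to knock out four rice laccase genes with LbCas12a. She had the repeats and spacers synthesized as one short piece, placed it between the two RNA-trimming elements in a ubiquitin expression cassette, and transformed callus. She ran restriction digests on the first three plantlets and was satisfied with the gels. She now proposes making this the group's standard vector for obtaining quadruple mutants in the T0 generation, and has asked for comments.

Rebuild the guides so that every crRNA has its own upstream hammerhead and downstream HDV ribozyme, and keep them in a dedicated maize ubiquitin cassette. Join the units by Golden Gate, with the nuclease under a second strong Pol II promoter. Both features are needed to approach complete biallelic editing.

The present vector trims only the ends of the array and leaves the rest to Cas12a. That is a reasonable guess, yet it can give fully biallelic rice in only a minority of lines. Three plantlets can expose a dead construct, but a mediocre one can easily pass.

Before either version becomes standard, test both with the same spacers in at least 30 independent lines each. This matters because findings vary among laboratories, and the recommendation draws on limited guide sets in callus grown at 32 °C. Confirm digests by sequencing amplicons, and record each site as wild type, monoallelic, biallelic or chimeric. Adopt whichever gives the higher fraction f biallelic at all four sites. Later jobs then need at least ln(0.05)/ln(1-f) lines for a 95% chance of success.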